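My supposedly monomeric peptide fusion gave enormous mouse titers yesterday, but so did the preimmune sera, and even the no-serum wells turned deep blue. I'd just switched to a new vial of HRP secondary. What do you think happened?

Most likely the new secondary is too concentrated or is sticking to the plate. Blue wells without serum mean the signal doesn't need mouse antibody, so yesterday's titers say nothing yet about your fusion. I'd consider these causes, in order:

1. The new vial needs more dilution. It may be a stronger stock, or the old one may have been prediluted in glycerol. Check the label, reconstitution volume and arithmetic, then titrate from 1:2,000 to about 1:64,000.
2. Blocking or washing fell short. Make fresh buffers, block for an hour with 3% BSA or 5% milk, dilute the secondary in blocker, and wash five times with PBS containing 0.05% Tween 20.
3. The secondary recognizes your coating antigen or blocker. Confirm that it really is anti-mouse IgG, and use a cross-adsorbed version if your antigen carries another species' Fc.
4. The TMB picked up HRP, often from a shared reservoir. It should be essentially colorless before use, so replace it if it has turned blue.

One plate without serum will separate these. Run the old and new secondaries side by side on coated and uncoated wells, all blocked, and include wells with no secondary and clean wells with TMB alone. If only the new vial gives background, regardless of coating, dilute it further or change the blocker. Color confined to coated wells points to antigen binding, while background with both vials points to blocking or washing. Color in TMB alone means bad substrate.

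Add a separate strip with a known positive serum, if you have one, so you can choose a dilution that keeps a strong signal with blanks below about 0.1 at 450 nm. If none does, borrow a working secondary and ask the supplier to replace the lot.

Then rerun preimmune and immune sera together with a fixed development time. Don't try to rescue yesterday's plate by subtracting background, since it was probably saturated. Your stored sera should be fine.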